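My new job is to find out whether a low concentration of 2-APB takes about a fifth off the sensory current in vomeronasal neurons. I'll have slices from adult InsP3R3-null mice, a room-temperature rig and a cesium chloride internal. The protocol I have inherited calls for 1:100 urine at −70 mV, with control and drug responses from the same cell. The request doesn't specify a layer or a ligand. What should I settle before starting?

The routine urine puff yields about 3 pA, so I'd be chasing a change of roughly 0.6 pA. The sulfated estrogen E1050, at 10 nM, yields several hundred picoamperes in apical neurons that respond to it. Such cells are possibly rarer, and I need their currents to repeat. I'll therefore begin with vehicle and five pulses at 4 min intervals, logging hit rate, scatter and rundown. Given enough large, steady responders, I'll try 2-APB against E1050, scoring 1 − I(drug)/I(control) cell by cell and checking washout.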